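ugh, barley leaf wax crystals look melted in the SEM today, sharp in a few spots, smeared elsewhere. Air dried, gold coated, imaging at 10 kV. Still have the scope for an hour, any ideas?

Most likely the beam is melting the wax. Drop to 2 to 3 kV with a small spot size, focus on one area, then shift to an untouched one and capture straight away with fast scans and frame averaging.

To check, scan a sharp patch at high magnification for 30 seconds, then zoom out. A smoothed rectangle means beam damage. If fresh areas are already smeared on the first frame, blame the preparation: streaks or flattened patches suggest touching, while rounded crystals suggest heat in the coater.

In that case, spend the hour on the sharp spots and try a spare piece uncoated at about 1 kV. Next time, handle leaves only by the ends and sputter at low current in short bursts, with cooling pauses.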